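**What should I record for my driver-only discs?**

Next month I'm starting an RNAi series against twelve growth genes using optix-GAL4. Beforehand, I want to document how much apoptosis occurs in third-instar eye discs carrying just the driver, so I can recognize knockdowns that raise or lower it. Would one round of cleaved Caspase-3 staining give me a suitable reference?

**Best answer:** Caspase-3 alone is the customary choice, but it can leave normal death invisible even while detecting induced death. You could then overlook every knockdown that lowers apoptosis.

Test anti-cleaved Dcp-1 on your driver stock, looking for a band just ahead of the furrow. Use Cell Signaling Asp216 at 1:200, with Caspase-3 D175 at 1:500 on separate siblings, as both come from rabbit. Run induced-death controls too. Make maximum projections, outline the anterior region and score its Dcp-1-positive fraction with unchanging settings and threshold. Check that the threshold follows visible staining and that inducing death there raises the score. Finally, cross your driver to reaper/hid/grim RNAi, which should take signal dependent on those genes close to zero.

Is Dcp-1 certain to show your baseline? No. Some labs see almost none in normal discs, for unknown reasons, and its edge over Caspase-3 hasn't been measured.

If both stains are empty with working positive controls, write "little apoptosis detected with these markers." If Dcp-1 gives a band that the knockdown removes, adopt it for the whole series.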